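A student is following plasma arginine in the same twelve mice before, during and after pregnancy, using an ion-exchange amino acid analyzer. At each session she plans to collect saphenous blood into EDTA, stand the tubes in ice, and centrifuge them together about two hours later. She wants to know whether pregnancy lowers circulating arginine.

Question 1: Will her readings represent the animals?

Answer: They may not. Two hours on ice can leave arginine below 20 µM and ornithine above 150 µM, probably through arginase activity, even in cleanly drawn blood.

Question 2: What should she change?

Answer: She should centrifuge every tube as soon as it is drawn, quick-freeze the plasma, and store it at −80°C.

Question 3: Would identical waits cancel the error?

Answer: No, because samples change unevenly. The evidence is preliminary, but she can check by splitting draws between immediate and delayed separation.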